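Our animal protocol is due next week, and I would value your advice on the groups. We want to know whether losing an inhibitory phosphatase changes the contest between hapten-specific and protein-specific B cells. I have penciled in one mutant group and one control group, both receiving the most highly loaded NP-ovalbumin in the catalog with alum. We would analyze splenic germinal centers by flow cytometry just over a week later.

Use two lightly loaded conjugates, about NP3 and NP9, in both genotypes. With loading near NP19, ovalbumin binders all but vanish from early germinal centers, and a mutant that boosts the front-runner can be indistinguishable from controls.

NP9 keeps hapten binders ahead with plenty of rivals, while NP3 hands the lead to ovalbumin binders. Stain for both on day 8 and divide one frequency by the other for each mouse. Opposite genotype shifts under the two conjugates would point to altered dominance. Write four groups into the protocol.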